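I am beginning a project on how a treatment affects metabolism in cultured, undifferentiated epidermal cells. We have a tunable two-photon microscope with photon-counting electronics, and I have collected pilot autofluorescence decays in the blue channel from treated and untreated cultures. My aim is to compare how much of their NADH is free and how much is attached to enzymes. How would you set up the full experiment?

Standard practice equates the fast decay with free NADH and the slow decay with bound NADH, which assumes that nothing else contributes. Yet even basal epidermal cells devote about a fifth of their protein to keratin. It overlaps NADH in color and location, and its lifetime, around 1.5 ns, lies in the bound range. If it provides a fraction k of the slow amplitude, you measure roughly (1 − k) times the true free-to-bound ratio, and k is unknown.

First, tune to 720–750 nm and detect at about 450–470 nm. This is your most consequential decision, since at 780–810 nm keratin becomes much more prominent and can dominate.

Second, find where that happens on your microscope. Record lifetimes at intervals between 725 and 810 nm for NADH, keratin, a mixture of the two, your cultures and cells without keratin. An upturn toward 1.5 ns that your cultures show and the comparison cells lack points to keratin. Adopt a single wavelength beneath it.

Third, fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂) with instrument response convolution. Close agreement does not prove that there are just two emitters, and a third term is unlikely to separate them.

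Fourth, calculate the amplitude-weighted lifetime, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), and compare its distributions between groups. It is steadier than the individual parameters, although it retains keratin's contribution. Describe a₁/a₂ as apparent throughout.

Fifth, measure keratin by immunoblot in both groups, since a change in abundance could imitate your metabolic effect. Where practical, compare keratin 5 or 14 silencing with a non-targeting control. Depletion can shorten τm even under short excitation, so tuning alone does not settle the assignment.

Treat these controls as warnings only. Silencing can have its own effects on pH, viscosity and metabolism, which prevents you from deriving k from it.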